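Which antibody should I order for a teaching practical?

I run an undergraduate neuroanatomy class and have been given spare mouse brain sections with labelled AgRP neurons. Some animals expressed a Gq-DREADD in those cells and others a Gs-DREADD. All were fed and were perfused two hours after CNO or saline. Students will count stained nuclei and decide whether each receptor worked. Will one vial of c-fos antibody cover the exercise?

Best answer: Order an antibody against phosphorylated CREB (pCREB) as well, or students may wrongly conclude that Gs failed. In AgRP neurons, Gs can phosphorylate CREB and sustain feeding for days while c-fos stays at baseline. Gq induces c-fos without noticeably raising pCREB.

Have students calculate each mouse's percentage of labelled neurons positive for each marker, then compare CNO with saline. They should judge Gs by pCREB and Gq by c-fos. The lesson is that activating CREB does not guarantee c-fos. Supporting evidence is slim, so try both stains before class.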